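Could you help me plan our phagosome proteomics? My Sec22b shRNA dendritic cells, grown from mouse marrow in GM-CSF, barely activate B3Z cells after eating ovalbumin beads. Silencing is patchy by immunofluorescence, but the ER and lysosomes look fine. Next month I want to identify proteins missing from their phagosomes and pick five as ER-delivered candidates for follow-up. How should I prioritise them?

Establish which compartments your cells still have before ranking anything. Sec22b knockdown can leave ER and lysosomes looking healthy while storage endosomes virtually vanish. Their enzyme, insulin-regulated aminopeptidase (IRAP), is needed for efficient cross-presentation and for restraining phagosome maturation. Your missing proteins could thus reflect absent endosomes or more mature phagosomes.

1. Make this your priority: label IRAP and syntaxin 6 alongside Sec22b. Take stacks of at least ten confocal planes without saturation, matching settings to your non-targeting control. Exploit the patchiness by plotting each marker's mean against Sec22b per cell. Both dropping together with Sec22b signals trouble, whereas normal levels are reassuring.

2. If they drop, give ovalbumin beads for 20 minutes, chase for zero or 40, and analyse isolated phagosomes by flow cytometry. Earlier LAMP1 and Rab7 with quicker ovalbumin loss would resemble IRAP deficiency.

3. In that case, add IRAP-knockout phagosomes to the proteomics and favour candidates they retain, since they still receive ER proteins.

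4. Confirm your shortlist with hairpin-resistant Sec22b. The endosome effect has only single-hairpin support and might be off-target.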